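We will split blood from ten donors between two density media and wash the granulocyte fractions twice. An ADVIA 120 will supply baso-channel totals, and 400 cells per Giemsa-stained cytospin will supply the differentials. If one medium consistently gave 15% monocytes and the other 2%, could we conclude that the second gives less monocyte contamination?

Classifying cells after separation invites the question of whether they have kept their identifying features, since stressed cells can lose a marker and be assigned elsewhere. Isolated neutrophils do release myeloperoxidase, which makes the ADVIA's automated differential count some as monocytes.

That error, however, needs a classification that depends on peroxidase. Yours rests on appearance under the microscope, where a neutrophil that has released some enzyme still has its segmented nucleus. The totals also come from nuclear measurements.

The conclusion would therefore be sound, and a gap that large is well beyond slide-counting error. Proceed as written, compare the media within each donor, and report the cytospin percentages as the contamination.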